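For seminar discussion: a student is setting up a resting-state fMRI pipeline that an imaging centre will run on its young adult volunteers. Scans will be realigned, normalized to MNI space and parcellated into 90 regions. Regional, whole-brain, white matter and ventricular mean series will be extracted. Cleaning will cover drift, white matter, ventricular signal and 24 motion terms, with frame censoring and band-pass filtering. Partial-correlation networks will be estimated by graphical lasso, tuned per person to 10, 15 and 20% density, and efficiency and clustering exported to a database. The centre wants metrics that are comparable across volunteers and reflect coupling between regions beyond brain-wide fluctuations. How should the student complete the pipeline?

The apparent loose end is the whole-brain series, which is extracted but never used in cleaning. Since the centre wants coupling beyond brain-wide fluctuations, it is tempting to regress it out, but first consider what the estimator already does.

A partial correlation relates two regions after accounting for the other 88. Without a penalty, that would remove much of a shared fluctuation. Does it still do so when only 10 to 20% of edges survive? Removing a signal spread across the brain takes many small coefficients, which are exactly what the lasso sets to zero. The remainder can then appear as edges between the regions that carry it most strongly.

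Motion and breathing produce such fluctuations, and tissue signals, motion terms and censoring remove them only partly. Restless volunteers could therefore have differently placed edges, and so different efficiency and clustering, even at matched density. Adding the whole-brain series as another node is no dependable remedy, because its edges would be penalized too. Ordinary regression removes it without shrinkage. This leaves the covariance nearly singular and shifts correlations negative, but the penalty keeps the estimate well defined, and brain-wide activity is what the centre wants excluded.

I would have the student regress the whole-brain series out of all 90 regional series before graphical lasso. Because this can distort group differences, they should also keep an unregressed version and compare how the metrics in each relate to mean head displacement.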